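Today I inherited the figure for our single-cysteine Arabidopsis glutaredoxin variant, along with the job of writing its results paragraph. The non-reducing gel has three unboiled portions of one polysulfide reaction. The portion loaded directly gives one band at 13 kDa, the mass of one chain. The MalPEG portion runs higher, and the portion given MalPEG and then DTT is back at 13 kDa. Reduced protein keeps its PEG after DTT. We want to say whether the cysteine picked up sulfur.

What could make this shift misleading? Polysulfide sometimes joins subunits through a bridge that falls apart during MalPEG treatment. The resulting monomer carries removable PEG and looks just like a labeled persulfide. For that to explain my figure, though, there would have to be a covalent dimer before labeling. The directly loaded portion runs entirely at 13 kDa, so that explanation is out, and I can read the gel in the normal way.

With only one cysteine, the protein cannot form an internal cysteine bridge either. The reduced control behaves properly, since an ordinary thiol makes a thioether with maleimide and DTT leaves it attached. Loss of PEG from the treated protein therefore indicates a reducible sulfur linkage between protein and label. The gel cannot count the sulfurs, so my wording should allow for more than one.

I'll write: "The polysulfide-treated variant remained monomeric and formed a DTT-reversible MalPEG adduct, supporting a persulfide or longer sulfur chain on its sole cysteine." All three lanes stay in the figure, and the paragraph can go out today.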